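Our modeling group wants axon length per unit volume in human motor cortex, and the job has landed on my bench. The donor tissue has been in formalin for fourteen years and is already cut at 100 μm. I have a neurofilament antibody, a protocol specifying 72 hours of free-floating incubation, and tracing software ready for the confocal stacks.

I should plan three 72-hour rounds of primary, freshly made at 1:200 each time, followed by two 2-hour rounds of fresh secondary. In tissue fixed this long, a single round can leave deep axons invisible, and my tracing would underestimate length. Renewing the antibody often reveals them without retrieval or clearing. Beforehand, I will reduce autofluorescence with 18–24 hours of ultraviolet light so that thin fibers stand out. Evidence at this thickness is limited, so I will confirm even signal across the depth before tracing anything.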